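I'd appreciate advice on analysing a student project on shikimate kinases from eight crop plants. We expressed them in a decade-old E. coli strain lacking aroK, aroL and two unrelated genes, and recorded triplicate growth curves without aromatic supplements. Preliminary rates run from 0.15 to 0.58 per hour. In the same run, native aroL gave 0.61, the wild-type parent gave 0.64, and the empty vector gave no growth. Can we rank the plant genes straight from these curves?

Yes, go ahead. An old multiple-deletion strain misleads when a background defect keeps even the native rescue far below wild type, squeezing good and poor enzymes together. Your aroL control reaches about 95 percent of the parent's rate and your candidates spread widely, so this host needs no rebuilding.

Have the students fit ln(OD) against time during exponential growth for each replicate, average the slopes for each gene, and sort them. Show the scatter, leave close pairs tied, and describe the result as growth supported under these expression conditions.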